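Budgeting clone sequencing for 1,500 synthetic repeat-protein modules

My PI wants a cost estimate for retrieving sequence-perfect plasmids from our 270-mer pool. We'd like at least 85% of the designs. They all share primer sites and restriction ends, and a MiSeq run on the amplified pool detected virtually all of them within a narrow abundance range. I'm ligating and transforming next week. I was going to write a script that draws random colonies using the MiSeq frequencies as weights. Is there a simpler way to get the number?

Best answer: Sequence a scrape of your transformation plates, and base the budget on those frequencies. The MiSeq weights describe the DNA before cloning, which can rearrange abundances drastically even with shared ends and lengths. Your script would give a best case, potentially some 10 to 45 percentage points above what you retrieve. That range is not well established, and your pool may clone evenly. Tell your PI to allow for only half the designs until the scrape settles it.

Here is how I would organize the work.

1. When you transform, keep the liquid recovery short and estimate how many independent transformants you have. You want far more than you could pick. Longer growth just pads the plates with siblings.

2. Divide the plates into two representative sets. Store one for picking. Scrape the other, which should hold many times your likely pick, and sequence its plasmids using minimal amplification.

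3. Subsample the new reads and your MiSeq reads to matching totals. If they correlate poorly, designs have disappeared or the Gini coefficient has climbed, you have evidence of skew.

4. Send a few dozen single colonies for sequencing. Use them to estimate u, how often a pick is pure and readable, and q, how often such a clone is perfect. So few clones cannot tell you the coverage of 1,500 designs.

5. For each design, compute 1 − (1 − u·p·q)^N, with p taken from the scrape and N as the number of picks. Average over the full 1,500, leaving undetected designs in as zeros. Your budget is the N at which this reaches 0.85.

6. If the curve stalls below 0.85, put the money toward an independent recloning or a smaller order of the missing designs. Doubling or tripling N will mainly buy repeats of the common ones.

7. Submit colonies in batches and plot unique perfect designs against total picks. Redo the estimate if you trail the curve, and quit once resynthesis is the cheaper way to gain a design.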